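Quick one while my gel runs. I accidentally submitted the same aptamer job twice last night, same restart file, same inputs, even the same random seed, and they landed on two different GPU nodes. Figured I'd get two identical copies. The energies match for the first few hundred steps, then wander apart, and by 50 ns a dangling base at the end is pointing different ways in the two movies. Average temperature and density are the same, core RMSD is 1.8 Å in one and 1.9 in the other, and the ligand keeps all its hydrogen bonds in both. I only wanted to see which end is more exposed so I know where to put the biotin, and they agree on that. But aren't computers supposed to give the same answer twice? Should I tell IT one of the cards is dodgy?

No need to tell IT. This is normal, and nothing you describe suggests a bad card. Go ahead and put the biotin on the end that both runs show as more exposed.

Computers give the same answer when they do exactly the same arithmetic in the same order. GPUs add up forces in parallel, and the order can vary with the card, the software build and, in many MD programs, from one run to the next. That changes the rounding in the last digits. Molecular dynamics is chaotic, so those tiny differences grow until the trajectories separate. Using the same seed fixes the random numbers, but not the rounding.

Energies that match initially and then wander apart are just what you'd expect. What should agree is the overall behaviour, and your temperature, density, core RMSD and ligand contacts all do. A dangling base has many orientations available, so it's among the first places you'd see a difference. I'd only contact IT if one node repeatedly gave crashes, NaNs, unexplained energy jumps or GPU memory errors.

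Keep both runs, since the second gives you some extra sampling after they diverged. They share a starting point, though, so use fresh velocities and different seeds if you later want proper replicas.

When you order the aptamer, ask for a spacer such as biotin-TEG, because streptavidin is bulky and binds biotin in a deep pocket. Then check that the immobilised aptamer still binds its ligand. If binding drops, try a longer spacer or lower surface loading before switching ends.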